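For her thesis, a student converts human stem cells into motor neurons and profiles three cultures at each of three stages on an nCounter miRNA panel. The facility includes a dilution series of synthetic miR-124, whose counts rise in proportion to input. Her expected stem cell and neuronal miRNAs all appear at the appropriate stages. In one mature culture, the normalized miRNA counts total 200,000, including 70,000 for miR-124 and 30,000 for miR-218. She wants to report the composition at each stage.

**1. Which check matters most before she calculates percentages?**

She should compare the miRNAs expected from the biology with the probe list and unfiltered counts. An abundant species that goes undetected shrinks the total, inflating every other share by 1/(1 − f), where f is the missing share. Confirming only the highest counts would never reveal it. The human v1 kit can miss miR-124 in induced neurons in this way, although the evidence is limited and does not establish a gap in other versions. In her run, synthetic miR-124 gives a proportional response, her neurons give a strong signal, and the other expected species are present. The check is satisfied.

**2. Should she replace any count with an estimate from qPCR?**

No. Replacement is for a miRNA that the panel misses but qPCR finds abundant. Its count is then estimated as anchor counts × 2^(anchor Cq − target Cq), averaged over at least two anchor miRNAs measured well on both platforms, and all shares are recomputed. Her dilution series directly shows that this panel tracks miR-124. Substituting an estimate would add assumptions about reverse transcription and amplification without recovering any lost signal.

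**3. How should she calculate and report the composition?**

She should follow the ordinary procedure. With every lane normalized to its positive controls, she excludes background readings using the negative controls. She sums the remaining endogenous miRNA counts for each culture, divides each count by that sum, and ranks the results. In the mature culture described, miR-124 contributes 70,000/200,000, or 35%, and miR-218 contributes 30,000/200,000, or 15%. She repeats this for all nine cultures and presents the mean and spread at each stage. Because probes differ in efficiency, she describes the values as shares of panel counts.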